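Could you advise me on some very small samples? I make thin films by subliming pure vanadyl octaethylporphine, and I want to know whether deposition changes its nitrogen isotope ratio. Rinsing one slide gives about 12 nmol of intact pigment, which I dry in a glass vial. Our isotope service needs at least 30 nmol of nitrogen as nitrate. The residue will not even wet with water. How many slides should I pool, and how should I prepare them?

One slide should suffice, giving nearly 48 nmol of nitrate, provided your oxidant is strongly alkaline. Cover the dry residue with 1 mL of 0.05 M potassium persulfate in 0.5 M sodium hydroxide, seal, and autoclave for 55 minutes at 120°C. Despite repelling water, this compound then oxidizes almost completely without ultraviolet treatment. Pooling slides would compensate for losses that probably arise only from base-poor recipes. This has not been widely replicated, so first run your starting powder with and without irradiation and check that recovery and δ15N match.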